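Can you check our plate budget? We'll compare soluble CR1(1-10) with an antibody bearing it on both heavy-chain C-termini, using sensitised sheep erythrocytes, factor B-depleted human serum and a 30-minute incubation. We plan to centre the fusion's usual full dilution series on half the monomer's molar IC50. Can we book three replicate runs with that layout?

Predicting potency by counting linked units can fail when they cooperate on neighbouring targets. For this fusion, the alternative pathway gives about a 6- to 12-fold gain over monomer, probably because both units bind clustered C3b.

That larger gain needs the alternative pathway to be operating, however, and without factor B its convertase can't form. Your sensitised cells will report classical activity, where this format shows no comparable synergy and twofold is the right expectation.

Book the three runs as planned. Keep both proteins on each plate at the same serum dilution, centre the fusion where you proposed, and expect monomer IC50 divided by fusion IC50 to be near two.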